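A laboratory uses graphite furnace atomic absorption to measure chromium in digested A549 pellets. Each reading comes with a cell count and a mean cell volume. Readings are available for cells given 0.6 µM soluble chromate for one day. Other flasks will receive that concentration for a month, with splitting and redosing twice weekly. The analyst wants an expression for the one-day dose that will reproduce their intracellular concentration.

The furnace gives a chromium amount M from N cells of mean volume V. The burden is B = M/(NV), less untreated background.

Uptake u adds chromium while growth at rate k dilutes it, so dB/dt = u − kB. With both constant, B = (u/k)(1 − exp(−kt)). Daily doubling then puts the plateau at twice the first-day burden.

However, a first-day reading cannot establish that uptake stays constant through passaging. A549 burdens can settle near one third of that reading despite redosing and slower growth. The evidence is narrow and the cause unsettled, so B(chronic) must be measured. Assay weekly for two weeks to confirm a plateau, fixing density, medium volume and time since dosing.

Acute burden is roughly proportional to dose D, giving B = aD with a = B(test)/D(test). Setting this equal to the chronic burden gives:

D(match) = D(test) × B(chronic)/B(test).

A one-third ratio suggests 0.2 µM here. Since proportionality is uncertain that low, bracket this dose at the chronic harvest density, interpolate, and confirm with sister pellets at the final harvest.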